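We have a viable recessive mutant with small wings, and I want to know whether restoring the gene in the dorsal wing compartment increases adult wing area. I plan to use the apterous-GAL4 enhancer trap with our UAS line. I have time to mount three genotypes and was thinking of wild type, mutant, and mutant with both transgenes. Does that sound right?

Replace the plain mutants with mutants carrying one copy of the same apterous-GAL4 chromosome. This insertion disrupts apterous, which wings need, so treat it as a second mutation even if the driver stock looks healthy. If it shrinks your mutant's wings further, real rescue could look like failure. If it enlarges them, it could imitate rescue.

Measure mean area in wild type (W), driver-only mutants (D) and rescue flies (R). Report R − D with its confidence interval, and (R − D)/(W − D) as the fraction recovered. That fraction includes any correction of damage from the driver.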